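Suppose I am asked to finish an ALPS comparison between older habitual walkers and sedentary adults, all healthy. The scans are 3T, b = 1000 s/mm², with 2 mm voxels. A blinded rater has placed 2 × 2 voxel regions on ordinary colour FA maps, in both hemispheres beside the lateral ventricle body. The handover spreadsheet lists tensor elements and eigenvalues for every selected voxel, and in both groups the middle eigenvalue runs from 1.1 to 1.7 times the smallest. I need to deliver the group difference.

My first thought is whether these regions need redrawing. In healthy older adults, placement by colour tends to give about 0.1 more than placement avoiding voxels with λ2/λ3 above 1.8, perhaps through left–right fibres that the colour does not show. That gap arises when the ordinary regions take in such voxels.

The spreadsheet already answers this. The largest ratio is 1.7, among walkers and sedentary participants alike. A mask at 1.8 would not touch a single selected voxel, so every existing region would be acceptable on a masked map too. That holds whatever makes the ratio high in other scans. I have no reason to request a second placement or a multi-fibre fit.

I will average the tensor elements within each region and calculate (Dxx,proj + Dxx,assoc) / (Dyy,proj + Dzz,assoc) for each hemisphere, with x left–right. Then I will average the two sides for each person and estimate the group difference with its confidence interval. My methods paragraph will describe ordinary colour FA placement, and I will deliver that one index.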